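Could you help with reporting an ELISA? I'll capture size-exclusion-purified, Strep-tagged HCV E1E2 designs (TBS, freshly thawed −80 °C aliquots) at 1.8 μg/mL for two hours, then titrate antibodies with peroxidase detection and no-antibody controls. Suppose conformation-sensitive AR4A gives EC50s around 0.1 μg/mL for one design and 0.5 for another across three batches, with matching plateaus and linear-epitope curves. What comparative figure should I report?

Let's ask what differs between these wells besides design. Both proteins undergo a thaw, but that damage need not cancel if one is more fragile. To explain a fivefold shift by simple loss of active antigen, we would need a large loss, which should lower the AR4A plateau. Substantial aggregation or unequal capture should also disturb the linear-epitope curves. We see neither, and the shift repeats across three batches, so a single thaw of purified material is an unlikely explanation.

Next we check whether the EC50 ratio equals an affinity ratio. For IgG, 0.1 and 0.5 μg/mL are roughly 0.7 and 3.3 nM. Bivalent binding, washing and antibody depletion can all influence such values, with depletion tending to compress the difference. Matched loading makes our comparison fair, but these numbers remain apparent binding measures rather than dissociation constants.

We can report an approximately fivefold lower AR4A EC50 for the first design, 0.1 versus 0.5 μg/mL, with comparable maximal and linear-epitope binding. We would calculate the ratio for each batch and give the geometric mean with its interval, describing it as about fivefold stronger apparent binding, consistent with better presentation of the AR4A epitope.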